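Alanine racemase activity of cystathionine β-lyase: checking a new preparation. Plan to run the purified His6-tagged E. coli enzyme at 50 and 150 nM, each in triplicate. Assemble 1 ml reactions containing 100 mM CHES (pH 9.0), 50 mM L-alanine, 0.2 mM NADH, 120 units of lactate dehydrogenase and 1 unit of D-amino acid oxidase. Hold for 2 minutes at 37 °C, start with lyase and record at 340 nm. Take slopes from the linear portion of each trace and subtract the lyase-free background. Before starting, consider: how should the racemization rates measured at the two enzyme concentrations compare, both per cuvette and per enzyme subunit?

Each D-alanine formed yields one pyruvate and consumes one NADH. Could the lyase make pyruvate directly from L-alanine? Alanine has no β-leaving group for elimination, and transamination would stall after one turnover without an amino acceptor or spare cofactor. That gives at most 0.15 µM pyruvate, roughly 0.001 absorbance units, and cannot sustain a slope.

Alanine is barely depleted, and the coupling enzymes are in ample excess for this slow side activity, so rate should be proportional to lyase concentration. Convert corrected slopes using 6,220 M⁻¹ cm⁻¹ and divide by subunit concentration. The 150 nM cuvettes should run three times as fast as the 50 nM cuvettes, with the same rate per subunit.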